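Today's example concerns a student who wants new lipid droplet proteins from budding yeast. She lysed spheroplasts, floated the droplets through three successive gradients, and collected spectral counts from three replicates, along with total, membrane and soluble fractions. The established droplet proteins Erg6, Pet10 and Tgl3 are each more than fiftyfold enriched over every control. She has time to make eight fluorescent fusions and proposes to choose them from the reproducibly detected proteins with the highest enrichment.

Her plan is sound, and I want you to see why. An enrichment ratio compares a protein's share of two samples. When you smash starved cells and collect a crude fat layer, even a real, plentiful coat protein can have a ratio near one. Contaminants may dilute it in the droplet sample, and stray droplets may carry it into the controls. With such material, you let high abundance qualify a candidate by itself, and you keep the marker's ratio out of your cutoffs.

Now look at her markers. All three exceed fiftyfold against every control. Her fractionation plainly separates droplet residents from the rest of the cell, so she can use enrichment as usual.

She should keep proteins with at least two peptides that appear in all three replicates. She divides each count by protein length, divides again by the sample's sum of those quotients, and averages the replicates. Then she takes the ratio to each control, chooses eight proteins strongly enriched over all three, and checks their fusions against a neutral lipid stain.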